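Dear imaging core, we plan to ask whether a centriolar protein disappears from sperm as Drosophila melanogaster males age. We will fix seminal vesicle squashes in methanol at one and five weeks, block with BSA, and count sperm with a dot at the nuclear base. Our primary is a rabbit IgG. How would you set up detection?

Your count treats every dot as your protein, but the microscope sees only the detection reagent. If that reagent binds a structure independently, the structure stays bright after the target has gone.

Mature fly sperm have such a site. For unknown reasons, most tested goat and donkey IgG secondaries label the centriolar region without any primary. Old and young sperm could both score positive, hiding a real decline.

We suggest an anti-rabbit alpaca VHH nanobody or chicken IgY secondary, applied overnight at 4 °C. The few such conjugates tested leave this region unlabeled. Try yours alone on mature sperm of both ages, at your imaging settings, and choose a dilution that leaves the nuclear base blank. Spermatocytes won't do, since they can look clean regardless. Because your primary is itself IgG, please also bring matched nonimmune rabbit IgG, and sperm lacking the protein to confirm the dots.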